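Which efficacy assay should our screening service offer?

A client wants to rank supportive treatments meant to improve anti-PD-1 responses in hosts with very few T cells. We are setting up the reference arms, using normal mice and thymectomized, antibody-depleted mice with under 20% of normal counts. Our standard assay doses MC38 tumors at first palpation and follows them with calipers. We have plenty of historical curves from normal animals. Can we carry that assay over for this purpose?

Qualify the assay first by showing that anti-PD-1 helps your normal mice more than your depleted ones. Barely palpable MC38 can respond in both, which would leave the client's candidates nothing to restore.

Run antibody against isotype in each host across several enrollment sizes, with 100–200 mm³ among them. Experience with those larger tumors is mixed across labs, and you may get separation without further treatment.

Should advanced tumors resist even in normal mice, enroll thigh tumors at 100–150 mm³ and give every arm 12 Gy locally plus intraperitoneal cisplatin at 4 mg/kg. Dose antibody at 10 mg/kg intraperitoneally two, five and eight days afterward. The likely effect is antigen release, which a full T-cell pool can exploit and a severely reduced one cannot.

That approach rests on sparse evidence, so verify it before offering it. Require temporary slowing from chemoradiotherapy, added antibody benefit in normal mice, and a host × treatment × time interaction in a mixed model of log volume. Tell the client every setting you tried and which one the rankings apply to.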